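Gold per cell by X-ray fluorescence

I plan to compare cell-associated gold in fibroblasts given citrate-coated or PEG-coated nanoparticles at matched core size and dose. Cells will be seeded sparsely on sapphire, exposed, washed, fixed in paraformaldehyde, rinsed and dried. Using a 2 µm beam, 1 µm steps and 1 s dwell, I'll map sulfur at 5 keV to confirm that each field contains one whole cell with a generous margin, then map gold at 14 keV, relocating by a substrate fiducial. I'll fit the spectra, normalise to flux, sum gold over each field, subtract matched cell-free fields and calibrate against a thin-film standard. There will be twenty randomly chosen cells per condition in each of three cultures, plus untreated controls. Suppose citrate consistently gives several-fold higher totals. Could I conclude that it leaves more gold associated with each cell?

The most plausible rival explanation is gold stuck to the sapphire, since citrate particles generally adsorb more readily than PEG-coated ones and your fields include bare margin. Your matched cell-free fields remove that contribution. If cells shield the substrate beneath them, you would subtract slightly too much, probably more for citrate, which would shrink the difference you describe.

Changing energy can shift the beam, so a cell framed at 5 keV might be clipped at 14 keV. However, you relocate by a fiducial and leave a generous margin, and any remaining offset has no reason to favour one coating. Sparse seeding and the sulfur map also guard against counting two cells as one. The first scan may damage organic material, but it should not remove gold from a fixed, dried specimen.

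On the spectroscopy, 14 keV is comfortably above the gold L3 edge at about 11.9 keV. Cellular zinc has a K-beta line close to gold L-alpha, but fitting constrains it through zinc K-alpha, and untreated cells would reveal false gold. Sapphire can produce diffraction peaks, though these are unlikely to track coating across three cultures. Absorption of gold fluorescence in a dried cell is negligible, and any loss within dense aggregates would probably work against citrate. Stepping a 2 µm beam by 1 µm oversamples both conditions equally, leaving the ratio intact.

Finally, the maps cannot distinguish internalised particles from those on the membrane, and citrate particles may aggregate and settle faster or survive washing better. These would matter for a claim about uptake rate or mechanism. For your question, they are simply ways in which a coating leaves more gold with a cell.

I would go ahead as planned. The risk of an artefact producing a consistent, several-fold difference looks low, and I would be confident concluding that citrate-coated particles leave more gold associated with each cell, on average, under these exposure and washing conditions.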